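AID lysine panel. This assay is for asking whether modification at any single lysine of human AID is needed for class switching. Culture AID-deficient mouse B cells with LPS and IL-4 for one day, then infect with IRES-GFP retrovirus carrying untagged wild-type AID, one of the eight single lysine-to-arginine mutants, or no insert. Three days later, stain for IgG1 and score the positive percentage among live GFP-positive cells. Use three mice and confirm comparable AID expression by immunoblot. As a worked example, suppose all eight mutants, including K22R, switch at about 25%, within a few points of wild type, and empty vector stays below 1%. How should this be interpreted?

Replacing lysine with arginine keeps the positive charge but removes the amino group needed for ubiquitination, SUMOylation or lysine acetylation at that position. AID-deficient B cells cannot switch on their own, so IgG1 staining among GFP-positive cells reports the function of the introduced protein. If modification of one particular lysine were essential, its mutant should fall towards the empty-vector level.

An arginine substitution could also damage the enzyme directly, for example by disturbing catalysis in K22R. That would complicate the interpretation of a mutant that switched poorly, since either the lost modification or the altered side chain could be responsible. Here, however, K22R and the other seven mutants switch as well as wild type. Each therefore retains enough catalytic activity for the job, and no separate deaminase assay is needed to interpret the result.

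The gap between about 25% and less than 1% shows that switching depends on the introduced AID and that a substantial defect would have been easy to see. Comparable immunoblot signals argue against a weak mutant being rescued by higher expression than wild type. Differences of a few points across three mice should not be read as effects.

Conclude that no single lysine of human AID, including lysine 22, needs to be modified for switching to IgG1 under these conditions. Record all eight mutants as switching-competent. Whether several lysines can substitute for one another is a separate question, addressed with combined mutants.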